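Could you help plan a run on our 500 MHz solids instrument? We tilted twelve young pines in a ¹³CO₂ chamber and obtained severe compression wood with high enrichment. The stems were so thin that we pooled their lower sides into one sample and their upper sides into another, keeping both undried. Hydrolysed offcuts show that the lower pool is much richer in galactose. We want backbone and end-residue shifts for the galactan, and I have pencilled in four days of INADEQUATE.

I would spend those days on cross-polarisation proton-driven spin diffusion (CP-PDSD) of both pools. Keeping compression wood undried does not make its galactan behave like the mobile galactan of primary walls. It remains fairly rigid and disordered, with broad signals overlapping cellulose. Selecting for mobility therefore gains little, and INADEQUATE with either kind of polarisation will leave gaps. Because the cause lies in the wood, it applies on your magnet too.

1. Begin with a short check, as experience is limited to young plants of a single pine species. Compare 1D CP with direct polarisation at 2 s and 20 s delays. Keep direct-polarisation INADEQUATE only if sharp galactan signals are favoured at 2 s.
2. Otherwise, record 2D CP-PDSD on the lower pool with 30 ms mixing. This setting matters because it confines most cross peaks to one residue. Use room temperature, 12 kHz spinning, a 1 ms ramped contact, 2 s recycling and roughly 7 ms of indirect acquisition.
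3. Repeat without changes on the upper pool, which is your galactan-poor opposite wood.
4. Give both datasets 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect dimension.
5. Take slices through galactose C4 at 78.5 ppm for the 4-linked backbone and 69.5 ppm for terminal residues. These positions do not change with field.
6. Compute difference = lower slice − k × upper slice at each position. Choose k initially to equalise cellulose C4 at 89 ppm, then move it up and down, rejecting peaks that wander.
7. Read off the shifts, checking that each difference accounts for a whole galactose residue. For the backbone, expect broad peaks around 105 ppm (C1), 72–76 ppm (C2, C3 and C5) and 62 ppm (C6).

Your hydrolysis data supply independent confirmation of enrichment. Rely on them for amounts too, because the upper pool contains some galactan and differs in its other polymers.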